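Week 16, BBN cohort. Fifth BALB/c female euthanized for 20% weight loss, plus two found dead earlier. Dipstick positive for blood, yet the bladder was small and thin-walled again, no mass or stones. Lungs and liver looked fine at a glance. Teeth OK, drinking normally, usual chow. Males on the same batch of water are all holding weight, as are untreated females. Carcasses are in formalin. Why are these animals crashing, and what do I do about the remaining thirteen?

The likeliest cause is invasive urothelial carcinoma of the renal pelvis or ureter, possibly with obstruction and kidney failure. BALB/c females on BBN and standard chow tend to develop this rather than bladder cancer, and that would explain weight loss and blood with a small, normal bladder and healthy males. Pyelonephritis or obstruction without tumor is next most likely.

Open the fixed carcasses today. Trace both ureters and bisect the kidneys, looking for dilation, masses, clot or pus. Request H&E on both kidneys through the pelvis, both entire ureters and the bladder, since tumors are often unilateral and flat carcinoma is invisible grossly. If those are clean, ask for full histopathology, including liver and lungs.

Have the vet see the thirteen today, and I'd switch them to plain water, recording the date. Sixteen weeks is enough for tumors to keep progressing, so withdrawal won't rescue affected mice. Weigh daily, palpate the flanks, provide wet mash and check blood urea or creatinine, remembering that one healthy kidney can keep these normal. Euthanize for 15% loss, a flank mass, azotemia, pallor or hunching, taking blood and a fresh kidney sample for culture before fixation.

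Seven losses out of twenty needs reporting to your ethics committee. If the carcasses show upper tract disease, I'd collect the remaining females now, while the tissue is usable, since most probably have tumors already. Analyze them separately, scoring each site, with untreated females as normal controls because the opposite ureter was also exposed. The males can continue under closer observation, with their kidneys and ureters collected too.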